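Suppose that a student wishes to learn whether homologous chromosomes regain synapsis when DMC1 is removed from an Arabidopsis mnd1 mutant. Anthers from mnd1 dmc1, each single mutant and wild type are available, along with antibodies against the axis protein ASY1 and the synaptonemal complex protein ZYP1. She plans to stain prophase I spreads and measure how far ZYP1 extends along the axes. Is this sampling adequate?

Prophase I spreads are sufficient. Later sampling matters when repair is being claimed, because male mnd1 dmc1 cells often look intact in meiosis I although nearly all fragment by the time sisters have separated. This student is asking about synapsis, and the synaptonemal complex exists only in prophase I. She should stain all four genotypes together, select comparably staged nuclei, trace the axes with ASY1 and measure continuous ZYP1 stretches against wild-type pachytene. She can then judge from those measurements whether synapsis has returned.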